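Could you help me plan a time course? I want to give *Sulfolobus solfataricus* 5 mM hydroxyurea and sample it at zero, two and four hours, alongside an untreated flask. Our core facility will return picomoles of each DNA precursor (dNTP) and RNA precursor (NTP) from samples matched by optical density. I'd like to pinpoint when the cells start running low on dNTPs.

Your picomoles will come from a mixture of living and dead cells. Hydroxyurea kills some *S. solfataricus* and lowers raw nucleotides, yet dATP, dGTP and dTTP increase relative to NTPs. Confirm that in your strain, as labs' findings are mixed and the rising dNTPs vary between systems.

At each time, count intact cells by dye exclusion. Check NTPs per intact cell, especially wherever a ratio dips, because rising NTPs imitate scarcity. If they stay flat throughout, plot each dNTP over summed NTPs. If they drift, plot the whole course per intact cell.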